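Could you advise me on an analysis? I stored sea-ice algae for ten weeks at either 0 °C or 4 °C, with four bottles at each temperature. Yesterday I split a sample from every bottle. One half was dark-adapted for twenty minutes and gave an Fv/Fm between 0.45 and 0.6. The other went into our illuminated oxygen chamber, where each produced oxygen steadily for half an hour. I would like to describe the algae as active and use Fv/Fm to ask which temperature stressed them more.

A hurried verdict of "only variable fluorescence persists" would understate what you know. That caution applies when Fv/Fm is the sole evidence from long-stored algae, since the ratio can survive without measurable electron transport. Your samples all released oxygen in the light on the same day, and that requires continuing flow through photosystem II.

Go ahead and call them active. Calculate (Fm − Fo)/Fm for each bottle, treat bottles as replicates, and report the difference between temperatures with its confidence interval. Read a clearly lower mean as greater photosystem II stress. You need no additional measurement.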